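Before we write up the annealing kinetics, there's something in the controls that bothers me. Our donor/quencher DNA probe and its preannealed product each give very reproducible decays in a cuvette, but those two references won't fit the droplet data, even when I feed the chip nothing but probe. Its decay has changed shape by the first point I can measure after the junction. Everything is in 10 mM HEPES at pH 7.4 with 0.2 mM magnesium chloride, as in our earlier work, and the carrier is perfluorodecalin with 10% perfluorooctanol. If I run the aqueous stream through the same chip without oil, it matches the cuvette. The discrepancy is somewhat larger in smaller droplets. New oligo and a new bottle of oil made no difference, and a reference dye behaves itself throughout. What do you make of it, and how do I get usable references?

My best bet is that your low-salt buffer is letting the probe interact with the droplet surface. In this carrier, low salt can distort a labelled DNA's decay even when salt has no effect in a cuvette. The mechanism is uncertain, but an interface effect fits the rapid onset and size dependence, and a free reference dye needn't be affected.

The other candidate is that the carrier changes the solution. Acidic impurities could sequester some of your 0.2 mM magnesium, or dissolved perfluorooctanol could interact with the labels. A new bottle wouldn't necessarily help.

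I'd work in this order:

1. Add 150 mM NaCl to every aqueous inlet and compare probe and product with cuvette decays in the same buffer. Your probe may need a different amount, so titrate upward in both formats until lifetimes and amplitudes agree.
2. If that fails, or you need low salt, try 1 to 2% PEG-based fluorosurfactant in HFE-7500 or FC-40, which passivates better, and compare again.
3. If the mismatch persists, shake buffer with carrier at your chip's volume ratio, spin, and add probe to the recovered aqueous phase. A changed cuvette decay implicates the solution. Check its pH and whether replacing magnesium restores the decay. If so, pre-equilibrate the carrier against several changes of buffer.
4. If that decay is normal, image stationary probe droplets. A bright rim supports adsorption, although quenching could hide it. A discrepancy that shrinks at higher probe concentration also suggests a saturable surface.

For references, run probe alone and preannealed product separately in droplets, matching the kinetic run's buffer, carrier, concentration, droplet size and temperature. Both should match the cuvette and stay unchanged at several channel positions, or interface effects could pass for kinetics. Then check that known mixtures, made with probe and product without spare target, return the right fractions after allowing for brightness.

Plan to repeat the kinetics once the decays agree. Low-salt droplet references may fit your existing data, but probe at the interface could also anneal at a different rate. Before writing up, confirm that the rate constant is independent of droplet size. Salt itself changes annealing rates, so for comparability with your earlier work, keep the old buffer and use the better surfactant or stopped flow.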